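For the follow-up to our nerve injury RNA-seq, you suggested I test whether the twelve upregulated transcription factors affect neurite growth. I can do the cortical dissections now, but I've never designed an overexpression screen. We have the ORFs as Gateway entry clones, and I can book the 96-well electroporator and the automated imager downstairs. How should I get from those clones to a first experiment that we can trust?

Move the ORFs by LR reaction into a CAG destination vector, checking that they have stop codons first. Sequence them and make endotoxin-free preps. Mark transfected cells with one part GFP plasmid to four parts test plasmid, or use IRES-GFP. Many factors tolerate a 2A-linked reporter, but it may weaken some, including KLF6, so check any such construct against the untagged version.

Pilot with a neutral control, such as luciferase, and known regulators, such as untagged KLF6 (longer neurites, clearest around postnatal day 7) and KLF4 (shorter). Stain for KLF6 to confirm co-expression with GFP. Start near 100,000 neurons and 0.4 µg total DNA per electroporation, then plate 5,000 to 10,000 survivors per well on poly-D-lysine and laminin. Fix at 72 hours, stain for βIII-tubulin and measure neurite length in GFP-positive neurons.

Once the controls separate reliably, run all twelve with controls on every plate, using four randomized inner wells each and three independent dissections. Treat each dissection as one replicate, and track survival, since toxicity also shortens neurites. If neurites are too tangled to trace, plate fewer cells or fix at 48 hours.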